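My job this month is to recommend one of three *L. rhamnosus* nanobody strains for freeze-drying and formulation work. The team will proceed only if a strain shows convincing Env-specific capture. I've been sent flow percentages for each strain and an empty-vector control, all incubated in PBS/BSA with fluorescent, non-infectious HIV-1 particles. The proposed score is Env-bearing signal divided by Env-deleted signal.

That score could make me reject a useful strain. Env-deleted particles can cling to lactobacilli more than Env-bearing ones, probably through producer-cell glycoproteins binding lectins, which inflates the denominator. Provided none of our nanobodies recognizes mannose, I'll repeat every combination with 50 mM methyl-α-D-mannopyranoside in the binding buffer. That background should shrink roughly fivefold while capture survives. Evidence is limited, so I'll check against tubes without sugar. Then I'll rank the strains by their Env-bearing signal minus the empty-vector strain's, all measured in sugar.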